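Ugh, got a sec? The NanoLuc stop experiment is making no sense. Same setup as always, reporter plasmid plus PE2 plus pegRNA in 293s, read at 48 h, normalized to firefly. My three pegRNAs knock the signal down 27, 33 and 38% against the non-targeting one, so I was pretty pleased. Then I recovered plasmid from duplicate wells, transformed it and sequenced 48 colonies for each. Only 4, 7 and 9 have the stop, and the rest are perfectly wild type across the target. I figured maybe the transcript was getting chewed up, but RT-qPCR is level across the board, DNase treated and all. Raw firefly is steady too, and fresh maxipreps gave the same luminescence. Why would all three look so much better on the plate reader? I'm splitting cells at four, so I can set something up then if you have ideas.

My best bet is that your pegRNAs are lowering NanoLuc partly without editing it. A nickase targeted to a reporter can reduce its protein while leaving the sequence and mRNA level unchanged. The mechanism is unknown, and neither firefly nor a non-targeting guide controls for it. Your colonies suggest about 8, 15 and 19% editing, and a background of roughly 20% would explain the rest, though 48 colonies give only a rough count.

Two other things could contribute:

1. Unexpressed plasmid is diluting the colony count. Your recovery includes untouched DNA in endosomes, in the cytoplasm or stuck to cells. Washing, trypsinizing and recovering from isolated nuclei should raise the edited fraction, though some carryover will remain.
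2. The bacteria are missing some edits. Prime editing writes one strand first, and if that's the template strand, it can produce stop-containing RNA before the other strand is fixed. E. coli may then repair the mismatch back to wild type or fail to recover the intermediate. Sequencing a PCR product directly from the recovered DNA would show more stops than the colonies do.

At four, seed enough wells to transfect tomorrow with PE2 plus each pegRNA, the non-targeting control, and each pegRNA with Cas9 H840A nickase lacking reverse transcriptase. RT-dead PE2 or a pegRNA encoding a silent change would also serve. Read at 48 h, with spares for RNA and nuclear DNA.

Any knockdown without a working RT is background. Using firefly-normalized signals, editing-associated loss is about 1 − (PE2 signal / nickase signal) for each pegRNA. That's only an approximation, since it assumes the effects multiply and both enzymes cause equal background. Take the efficiency you report from amplicon sequencing, as exact stop reads over all aligned reads.

Meanwhile, amplify across the target from the cDNA you already have and sequence it, with a no-RT control. Amplicon sequencing is best, though Sanger should show a 30% peak. If only 10 to 20% of transcripts carry the stop, the plate reader is overstating editing. If roughly 27, 33 and 38% do, your colonies undercounted. Send the recovered DNA alongside to separate dilution from bacterial loss.

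If the background is large and you want a plate-based screen, switch to a reporter in which editing repairs a stop, since interference can't mimic that gain in signal.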